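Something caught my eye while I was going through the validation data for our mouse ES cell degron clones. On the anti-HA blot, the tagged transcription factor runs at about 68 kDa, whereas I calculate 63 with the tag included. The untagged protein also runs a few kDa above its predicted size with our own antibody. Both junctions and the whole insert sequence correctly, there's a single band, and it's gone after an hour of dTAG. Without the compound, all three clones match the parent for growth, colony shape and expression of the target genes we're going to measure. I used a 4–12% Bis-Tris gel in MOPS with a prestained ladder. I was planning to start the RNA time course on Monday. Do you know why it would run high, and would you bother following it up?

It's most likely just how this protein migrates, and I wouldn't follow it up. Start your time course on Monday.

SDS gels give only an apparent mass. Transcription factors often have acidic, proline-rich or disordered regions that bind SDS unevenly and slow them down. Your untagged protein runs high by a similar amount, so the offset was there before you added the tag. Prestained markers can also be off by a few kDa, and their apparent sizes depend on the buffer system, so use the manufacturer's chart for Bis-Tris with MOPS when labelling the figure.

The evidence that matters is all in place. The sequence is correct, the single band disappears with dTAG, and three untreated clones behave like the parent. Identifying the reason for a 5 kDa difference wouldn't change your experiment. Just note the predicted and apparent sizes in the legend.

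For the time course, treat the three clones as your biological replicates, with time-matched DMSO controls and a parental sample given dTAG. Since the protein is gone within an hour, favour early points, such as 1, 2, 4 and 8 hours, to catch direct targets before differentiation muddies things. Intronic reads or primers will show changes sooner than mature mRNA. Harvest a parallel well for protein at each point, so you can show depletion in the same experiment.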